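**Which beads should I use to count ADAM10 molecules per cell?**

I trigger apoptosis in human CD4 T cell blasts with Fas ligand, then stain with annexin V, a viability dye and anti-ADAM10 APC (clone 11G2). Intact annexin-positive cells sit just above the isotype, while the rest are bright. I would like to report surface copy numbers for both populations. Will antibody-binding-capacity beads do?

**Best answer:** You are using 11G2 on cells that expose phosphatidylserine. That lipid probably tilts the clone's epitope toward the membrane, so staining can collapse even as ADAM10-mediated shedding increases. Beads count bound antibody and would carry that error into your copy numbers.

Instead, sort intact annexin-positive and annexin-negative cells and verify their caspase status. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse, pull down with streptavidin and probe a denaturing blot for mature ADAM10. Include no-biotin and cytosolic-protein controls.

Use that result and knockout cells to validate an antibody against another extracellular epitope. Stain cold and unfixed with each clone, gate out dye-positive events, and divide the apoptotic signal by the live signal after subtracting each population's own background. A much smaller ratio for 11G2 points to masking, while matching drops point to real loss.

The evidence for masking is indirect, so your cells could still be losing ADAM10. Your current data show "11G2 epitope accessibility" and leave abundance undetermined.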